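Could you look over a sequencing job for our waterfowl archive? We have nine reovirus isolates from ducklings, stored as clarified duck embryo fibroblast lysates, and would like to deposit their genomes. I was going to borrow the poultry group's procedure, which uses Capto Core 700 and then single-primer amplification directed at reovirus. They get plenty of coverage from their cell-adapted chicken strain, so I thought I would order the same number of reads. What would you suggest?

Reads from a lysate come from whatever RNA survives preparation, and much of that is host ribosomal RNA. In chicken cells, your procedure typically leaves field isolates just 1–5% viral, however well adapted strains perform. Build in depletion before reverse transcription: hybridize DNA probes matching duck 18S, 28S and mitochondrial RNAs, then use RNase H, DNase I and a bead cleanup. Chicken preparations usually exceed 50% afterward, but those figures are unverified for duck cells. Check that the amplification primers suit your virus, and map a pilot to duck and virus before ordering reads.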